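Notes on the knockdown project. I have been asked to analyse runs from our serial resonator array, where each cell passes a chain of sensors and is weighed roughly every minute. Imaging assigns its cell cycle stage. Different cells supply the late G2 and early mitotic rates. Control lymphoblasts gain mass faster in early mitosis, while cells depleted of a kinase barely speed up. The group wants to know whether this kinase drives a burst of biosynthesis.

A quick answer would credit the kinase with driving biosynthesis when it might only help cells swell. Solutes taken up during mitotic swelling can register on every sensor in the chain, and a matching translation rise would not rule that out.

I need both controls and knockdowns rerun with vehicle or the sodium–proton exchange blocker EIPA, starting at 10 µM, added one to four hours before mitosis and kept in. I will verify that swelling is suppressed and G2 growth preserved. Ten-minute O-propargyl-puromycin pulses must show the prophase-to-G2 translation ratio unchanged by EIPA in each line; otherwise I cannot separate the causes.

I will divide each slope by mean mass, using G2's last 30 minutes or mitosis's first 15, before growth slows. Because the cells are unpaired, I will take ratios of group means.

If the gap between lines vanishes under EIPA, I will call it swelling-associated and report translation separately. If it persists, a biosynthetic role becomes more plausible. This control has little validation and EIPA also alters pH, so I will not claim ion uptake.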